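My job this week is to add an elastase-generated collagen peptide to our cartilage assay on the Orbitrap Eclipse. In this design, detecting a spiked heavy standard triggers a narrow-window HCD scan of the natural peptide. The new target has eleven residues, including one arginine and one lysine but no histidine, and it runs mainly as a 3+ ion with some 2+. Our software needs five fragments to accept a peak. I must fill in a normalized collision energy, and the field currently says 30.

Most people would nudge that down to 24 or so and reason that anything lower would yield too few fragments. But I count three charges against only two Arg, Lys or His residues. The extra proton is probably free to assist backbone cleavage, so the best energy could be around 15 or 16, even if the 2+ prefers something ten units higher. The software's requirement doesn't move my estimate. Five useful fragments can be strong while plenty of precursor remains, and more energy may just shatter the longer ones.

That estimate is borrowed from an Exploris 480 and rests on little evidence, so I'll check it here. I'll infuse the heavy standard and test both charges at every even setting from 4 to 42, with five scans apiece in random order. Using averaged spectra, without precursor-derived peaks or fragments below three residues, I'll find where the fifth strongest fragment has the most signal and verify that it drops off in both directions. Heavy and light scans will both get that energy, as will the reference spectrum.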